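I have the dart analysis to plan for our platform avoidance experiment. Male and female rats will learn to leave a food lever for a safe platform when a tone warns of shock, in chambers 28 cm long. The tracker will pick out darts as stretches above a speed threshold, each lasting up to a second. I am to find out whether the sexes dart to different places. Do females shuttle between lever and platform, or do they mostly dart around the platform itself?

My first instinct is to label the track from each dart's onset to its offset. But that tells me where the rat was fast, and I am being asked where it goes. In this task, adding just one second on each side can make a large group difference in darts touching a single goal undetectable, and can bring out other differences. My headline could depend on the window, so I need two sets of labels.

First I'll fix the platform and lever zones and detect the darts once. I'll label each unextended dart as platform only, lever only, both or neither. Then I'll label the same dart again, using the track from 1 s before onset to 1 s after offset. For each rat I'll calculate the share of darts in each category, and I'll run the same comparison of the sexes under each window. Every category needs checking, since some conclusions may hold. A difference in darts touching neither goal, for instance, can survive the extension.

Could I just use the longer window? No, because it can only keep or add zones, and more zones needn't mean a truer label. If a platform dart becomes a "both" dart, perhaps the threshold caught only the fastest piece of a crossing. Or perhaps I have attached an earlier lever visit to a separate dart at the platform. Relabelling won't tell me which. Before I describe any dart as part of a trip, I'll look at its track or video for one unbroken movement between the goals.

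Dart counts and peak speeds can come straight from the unextended bouts. For the question about destinations, I'll put the two analyses side by side and write down which sex differences hold, which become undetectable and which appear only with the added track.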